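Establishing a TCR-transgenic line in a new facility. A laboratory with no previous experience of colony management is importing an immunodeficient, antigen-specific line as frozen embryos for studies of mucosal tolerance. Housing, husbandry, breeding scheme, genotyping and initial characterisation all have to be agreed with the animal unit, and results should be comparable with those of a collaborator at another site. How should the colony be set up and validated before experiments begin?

Have the unit recover the embryos into its cleanest barrier, and copy your collaborator's conditions wherever possible. Allow six to nine months. Use individually ventilated cages, sterile supplies and cabinet changes, with quarterly PCR screening that includes Helicobacter, norovirus, Pneumocystis and segmented filamentous bacteria. Serology is uninformative in mice that lack antibodies. Agree on the same irradiated diet, free of the cognate antigen, including in treats.

Assuming a Rag knockout, keep that allele homozygous and match the collaborator's transgene zygosity, usually by crossing hemizygotes with noncarriers. Start four to six pairs, replace them at six to eight months, and retain frozen stock. Genotype ear punches for the transgene and both Rag alleles, and confirm the founders' background with a SNP panel. One named person should keep the pedigree.

Before experiments, confirm by flow that B cells are absent and T cells carry the expected receptor, then check proliferation against a peptide titration. Measure Foxp3 and CD44 in thymus, spleen, mesenteric nodes and intestine from about five untreated mice. Expect naive cells and very few Tregs in the lymphoid organs. In Rag-deficient DO11.10 mice, however, gut Treg frequency can exceed wild type, probably through cross-reactive food or microbial antigens. This may not hold for your colony or receptor, so compare gut frequencies and counts at both sites. If they are high, try a purified casein diet from before weaning.

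Finally, run one small feeding experiment at both sites with matched ages, sexes, antigen lot and gating, agreeing beforehand what counts as comparable. Bank faeces and chow so that later differences can be traced.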